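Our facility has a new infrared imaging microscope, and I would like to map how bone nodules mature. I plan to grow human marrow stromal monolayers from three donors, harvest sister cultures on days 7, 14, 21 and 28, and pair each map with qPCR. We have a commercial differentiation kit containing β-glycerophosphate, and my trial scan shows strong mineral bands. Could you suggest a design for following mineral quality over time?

Hold phosphate steady across your time points first. Cells cleave β-glycerophosphate faster as they differentiate, donors differ in enzyme activity, and each feed resets the free concentration. Because phosphate itself moves osteoblast transcripts, your maturation curve would partly trace a changing dose.

Make your own medium without that ingredient. Blend 0.3 M dibasic and monobasic sodium phosphate about 4:1 to pH 7.4, filter it, and dilute it a hundredfold into low-glucose DMEM with serum and the other inducers. This adds 3 mM. Feed twice weekly, and keep induced wells without added phosphate as qPCR references.

Pair every map with wet chemistry, since infrared bands can look convincing over nonspecific precipitate. Wash and fix a sister well using Tris-buffered saline, scrape into 1 M HCl, extract for 48 hours at 37 °C, and spin. Quantify calcium by o-cresolphthalein complexone and phosphate by malachite green. Flag molar calcium-to-phosphate ratios far under 1.63, remembering that protein-bound ions count too.

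Experience differs between laboratories, so test spent medium during a pilot before booking the microscope.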